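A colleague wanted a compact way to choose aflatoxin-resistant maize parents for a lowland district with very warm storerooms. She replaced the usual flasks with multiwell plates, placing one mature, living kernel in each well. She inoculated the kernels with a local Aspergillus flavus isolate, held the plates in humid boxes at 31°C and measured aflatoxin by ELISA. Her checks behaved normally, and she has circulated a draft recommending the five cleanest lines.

Approving this draft could send breeders a line that, in those storerooms, becomes as contaminated as the susceptible check. Plates and ELISA leave the biology unchanged. A living kernel's resistance depends on temperature, and protection seen at 31°C can disappear at 35°C, where the fungus still makes plenty of toxin.

Before recommending anything, she should plate the five lines and both checks again, incubating matched sets simultaneously at 31°C and 35°C. Storeroom records should guide the upper setting. Moisture, isolate and duration must match, with at least three replicates in each of two runs. Killed kernels belong in both sets, because a rise confined to living kernels points to failing host resistance.

She should analyse log toxin for line, temperature and their interaction, then prefer the lines with the lowest mean at their worse temperature. Checks that converge only in the heat are no reason to reject the run. Evidence for this failure comes from very few varieties, so only the retest will show whether her lines share it.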